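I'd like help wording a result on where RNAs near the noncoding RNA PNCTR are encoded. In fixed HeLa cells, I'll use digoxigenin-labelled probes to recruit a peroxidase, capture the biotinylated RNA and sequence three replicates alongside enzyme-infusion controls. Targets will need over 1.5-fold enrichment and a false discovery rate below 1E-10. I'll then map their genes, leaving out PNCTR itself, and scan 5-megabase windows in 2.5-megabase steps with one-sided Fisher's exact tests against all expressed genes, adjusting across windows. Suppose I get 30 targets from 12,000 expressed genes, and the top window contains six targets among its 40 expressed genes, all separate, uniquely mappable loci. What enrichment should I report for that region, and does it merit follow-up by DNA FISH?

By chance I would expect 40 × 30/12,000, or 0.1 targets, in this window, so six is a 60-fold enrichment. The one-sided Fisher probability is roughly 5 × 10⁻¹⁰, or about 6 × 10⁻⁷ after Bonferroni correction for roughly 1,200 windows. Could uneven gene spacing produce that? The test already conditions on the window's 40 expressed genes, and the window would need many times that number for six hits to be unremarkable.

Could the handling favour one region? Fixation and permeabilisation affect RNA retention and access, while the peroxidase, biotin label, beads and library preparation can favour sticky, exposed or easily amplified RNAs. The infusion controls share these biases, which also have little reason to follow chromosomal position. The digoxigenin probes are the exception, since they could bind another RNA or locus and recruit enzyme there. That would need a strong local off-target site, which nothing here suggests, and separate, uniquely mappable loci argue against one sequence being counted six times.

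I would report: "Genes encoding PNCTR-proximal RNAs were enriched 60-fold in this 5-Mb region (6 of 40 expressed genes versus 0.1 expected; adjusted P approximately 6 × 10⁻⁷)," substituting the exact adjusted value. It merits DNA FISH, combined with PNCTR RNA FISH and a comparable control locus, because proximity of the RNAs suggests but doesn't establish proximity of their genes.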